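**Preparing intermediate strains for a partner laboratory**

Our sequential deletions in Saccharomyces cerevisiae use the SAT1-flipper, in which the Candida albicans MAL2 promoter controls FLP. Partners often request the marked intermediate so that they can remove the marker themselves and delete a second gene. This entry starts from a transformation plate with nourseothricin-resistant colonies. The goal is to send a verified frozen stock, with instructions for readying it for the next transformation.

Keep the strain on selective agar for as long as it needs its cassette. It grows poorly in nourseothricin broth, so a standard overnight culture can give a thin stock or get a correct clone discarded.

1. Streak candidates and the untransformed parent on YPD agar with 10 or 75 µg/mL nourseothricin. Choose a level at which candidates thrive and the parent fails. The 100 µg/mL used for natMX may not suit this marker.
2. Incubate at 28–30 °C for two to three days to obtain isolated colonies.
3. Spread one colony per clone over about 2 × 2 cm of fresh selective agar and grow for one to two days. This replaces the overnight culture. Add patches for extra vials.
4. Scrape cells straight into 15% glycerol and freeze at −80 °C. Suspend another portion in water for DNA extraction. Avoid an outgrowth in plain YPD, because glucose does not fully silence FLP. If liquid is essential, keep it brief and drug-free, and regard the culture as possibly mixed.
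5. Amplify both junctions to verify placement. Also use flanking primers, because their shorter product reveals excision that junction reactions miss.
6. Plate equal volumes of a diluted suspension with and without drug. Divide the selective count by the plain count to estimate the fraction retaining the cassette.
7. Tell the recipient to revive the stock on selective agar, since broth would cause them the same trouble.
8. Include the directions for freeing the marker for reuse. Grow overnight in drug-free YP-maltose at 28 °C, plate on YP-maltose for three days, and streak on YPD with and without 10 µg/mL nourseothricin. Confirm sensitive colonies by PCR.

The poor liquid growth is a qualitative observation in W303. The patch timings and retention checks are practical suggestions, so adjust them to your strain.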